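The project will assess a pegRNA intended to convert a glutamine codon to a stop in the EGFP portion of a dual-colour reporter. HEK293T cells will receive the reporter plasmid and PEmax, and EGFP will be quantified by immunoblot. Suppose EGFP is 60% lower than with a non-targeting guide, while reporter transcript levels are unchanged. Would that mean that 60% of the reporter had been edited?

**Interpretation.** Such a result will be recorded as a 60% protein reduction. It would not establish 60% editing. In this system, Cas9 H840A nickase lacking reverse transcriptase, directed to the reporter, yields modestly less EGFP than non-targeted PEmax. Transcript levels remain similar in that case too, so unchanged mRNA will not be accepted as evidence that the entire loss reflects the edit.

**Groups.** PEmax and the nickase will each be tested with the targeting pegRNA and with a non-targeting pegRNA in the same GFP-free backbone. Transfections in 24-well plates will contain 900 ng of enzyme plasmid, 300 ng of pegRNA plasmid and 30 ng of reporter per well. Protein and DNA will be harvested after 48 hours.

**Primary outcome.** The target amplicon will be sequenced to a depth above 50,000 reads. Editing efficiency will be calculated as reads with the intended edit and no indels, divided by all mapped reads.

**Background.** Loss without editing could arise from targeting itself, through an unknown mechanism, or from the change of plasmids. The following rules will separate these cases.

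- Lower EGFP with targeted nickase than with non-targeted nickase will be classified as targeting background.
- An equal reduction in both nickase groups relative to non-targeted PEmax will be attributed to the plasmid swap.
- No reduction in either nickase group will be recorded as no detectable background.

**Disagreement between assays.** If protein loss exceeds sequenced editing, two possible explanations will be stated. One is the background. The other is that sequencing includes plasmids that were never expressed or edited, and so understates editing among active copies. Subtraction of the nickase effect will not be assumed to reconcile the assays.

**Reporting.** Protein values for all four groups will appear beside the sequencing results. Only the sequence-derived value will be presented as editing efficiency.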